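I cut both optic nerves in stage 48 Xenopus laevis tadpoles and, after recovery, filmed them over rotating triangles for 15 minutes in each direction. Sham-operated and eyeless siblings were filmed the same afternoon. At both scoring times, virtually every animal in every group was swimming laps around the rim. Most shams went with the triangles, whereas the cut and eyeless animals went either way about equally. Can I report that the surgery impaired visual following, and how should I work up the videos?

A hasty report of lost vision would be wrong if the low score came from animals that were simply lying still. That arises when tadpoles are tested with full stomachs, and it is why food is normally withheld for about 24 hours before this assay. Your animals, however, were swimming laps in every group. Whatever they last ate, it did not prevent scoring, so the ordinary reading holds and you have no reason to repeat the session on another feeding schedule.

Work up the videos as follows.

1. At the end of the first 15 minutes, label each tadpole clockwise, counterclockwise or other. Use the last label for any that are motionless, crossing the center or colliding.
2. For each dish, divide the number traveling with the triangles by the total number of animals.
3. Do the same at the end of the reversed period and average the two fractions. This keeps a preference for circling one way from passing as vision.
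4. Report the share with a scorable direction in each group. Overall following equals that share multiplied by the fraction of scorable animals that follow. Your first term is close to one throughout, so the group differences come from the direction the animals chose.
5. Compare the cut animals with both controls, using dishes as replicates because dish mates can influence one another. Blind swimmers match the pattern by chance up to about half the time, so the eyeless group supplies your baseline.

If the tallies bear out your description, with the cut group below the shams and near the eyeless animals, report that the surgery impaired visual following. Include the swimming counts so that readers can see that inactivity does not explain the difference.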